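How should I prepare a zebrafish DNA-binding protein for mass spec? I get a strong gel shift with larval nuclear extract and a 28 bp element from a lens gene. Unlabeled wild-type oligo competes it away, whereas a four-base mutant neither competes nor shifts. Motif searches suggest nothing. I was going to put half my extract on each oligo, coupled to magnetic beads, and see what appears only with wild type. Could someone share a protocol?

Add a second binding round and swap the bead types between rounds. With your plan, nonspecific binders may give so many hits that none stands out. Some real factor also sticks to mutant DNA, so your "only with wild type" filter could reject it. Swapping preclears both samples and empties the control of factor before the comparison.

1. Make extract from your most active stage and prefractionate it, because excess nonspecific binders can block capture.
2. Adjust to your gel-shift salt and add poly(dI-dC). Try 15 µg/mL and titrate, using less for purer fractions.
3. Prepare two portions of wild-type beads and two of mutant beads, all with equal DNA loading.
4. Split the sample evenly. Give half A mutant beads and half B wild-type beads for about an hour in the cold. **Save the supernatants.**
5. Run a gel shift. A should stay active, and B should be nearly blank. If B isn't, use more beads or repeat the round in both halves.
6. **Put supernatant A on fresh wild-type beads and supernatant B on fresh mutant beads**, and incubate again.
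7. Wash these beads identically and elute with rising salt. You may need 1 M KCl. Only A should yield activity. Send its active fraction and the same salt step from B.
8. Rank proteins specific to A by spectral counts and distinct peptides. Plenty of background will remain, so concentrate on the top.
9. Translate the leaders in vitro and test them singly and mixed. Subunits may be inactive alone and have no recognizable DNA-binding domain. Look for the native mobility and competition pattern, then check that antibodies supershift the native complex.

Don't use this if mutant beads remove much of your activity or if it dies over two incubations. The supporting evidence is thin and the size of the benefit is uncertain, so let your own gel shifts decide whether the samples are worth submitting.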